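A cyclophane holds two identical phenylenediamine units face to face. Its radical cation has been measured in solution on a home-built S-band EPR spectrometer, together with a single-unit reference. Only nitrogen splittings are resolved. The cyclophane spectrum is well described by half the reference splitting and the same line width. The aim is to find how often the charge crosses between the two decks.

Each line is an envelope of unresolved proton splittings, at any microwave frequency. Rapid hopping spreads the spin over twice as many protons at half the coupling, scaling their width by √(2/4). Finite hopping broadens the lines again. An unchanged width therefore proves neither fast exchange nor negligible protons, and nitrogen-only simulations can fail because they freeze a width that should shrink.

Measure proton couplings by ENDOR and exchange the largest explicitly. Refit the reference's residual width with them included, fix it, and fit the rate. The cancellation is inferred from limited evidence, so compare fits without protons.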